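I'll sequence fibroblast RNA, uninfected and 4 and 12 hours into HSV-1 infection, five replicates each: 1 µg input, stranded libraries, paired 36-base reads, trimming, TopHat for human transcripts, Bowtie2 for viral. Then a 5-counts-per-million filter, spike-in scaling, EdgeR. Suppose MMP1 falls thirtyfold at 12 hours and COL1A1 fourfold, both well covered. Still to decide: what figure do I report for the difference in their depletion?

Short-read counting relies on genes having enough unique sequence, and both of yours have relatives, among the metalloproteinases and the collagens. However, those relatives are sufficiently diverged that paired 36-base reads should usually place uniquely, and a constant fraction of lost reads cancels within each gene's fold change. To erase your difference, COL1A1 would really have to fall to about 3.3% while appearing to remain at 25%. Roughly 87% of its late reads would then have to be misassigned. That is implausible for such an abundant, well-covered fibroblast transcript, even with plenty of GC-rich viral RNA present.

Standard RNA-seq normalisation was also built for samples in which most genes stay unchanged. HSV-1-infected cells lack that property because host mRNA falls broadly as viral RNA accumulates. Your spike-ins address this, provided EdgeR uses their scaling factors. Adding them to a fixed RNA mass makes the individual changes relative to total RNA rather than cell number, but any shared scaling error cancels when you compare two genes in the same libraries.

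Gene counting further assumes that transcription stops at the normal gene ends, whereas HSV-1 causes read-through into downstream genes. This could add a little signal to a heavily depleted transcript, but again it would need to supply most of the remaining COL1A1 reads to explain the gap. Extra signal in MMP1 would make your difference an underestimate.

Report that MMP1 is depleted about 7.5 times as much as COL1A1 at 12 hours, calculated as 30 divided by 4, or about 2.9 log2 units. Give the individual values alongside it, about 3.3% and 25% of uninfected levels, and obtain the interval by comparing the within-sample log ratio of the two genes between conditions. Describe it as a difference in abundance loss, since both transcription and decay contribute.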